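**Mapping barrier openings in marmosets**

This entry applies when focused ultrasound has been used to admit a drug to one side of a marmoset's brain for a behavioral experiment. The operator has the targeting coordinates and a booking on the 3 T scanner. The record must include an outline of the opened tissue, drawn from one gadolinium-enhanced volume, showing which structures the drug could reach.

1. Collect MPRAGE before contrast, for registration. Its pronounced tissue contrast makes it liable to conceal weak enhancement.
2. **Select T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo, for the enhanced volume.** This is the decisive step. FLASH also offers a quieter background, but it leaves blood bright enough to pass for leakage. SPACE's echo train drains signal from flowing blood and preserves it in stationary tissue.
3. Enter TR 700 ms and TE about 6.4 ms in the T1 preset, starting with 0.5 mm isotropic voxels. Shorten the train if foci smear, and add averages if images are grainy.
4. Give gadolinium at the veterinarian-approved dose, typically 0.1 mmol/kg. Standardize injection and scan times, because enhancement evolves.
5. Register and outline along the full beam, since the skull can split an opening. Review three planes, as choroid plexus and slow veins may also shine.
6. Validate locally, because the method rests on limited macaque observations and other laboratories' outcomes are inconsistent. In initial sessions, add gradient echo in alternating order and compare (target mean − mirrored mean) / noise standard deviation for each sequence.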